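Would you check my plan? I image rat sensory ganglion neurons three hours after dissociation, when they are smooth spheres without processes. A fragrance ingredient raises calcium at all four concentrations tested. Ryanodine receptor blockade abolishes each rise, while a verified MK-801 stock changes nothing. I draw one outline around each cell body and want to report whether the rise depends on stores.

The standard approach compares blockers in cell bodies, and its weakness is that NMDA receptor influx in neurites can go unseen. That requires neurites outside the measured area. Your neurons have no processes, so each outline already covers the entire cell.

Proceed as planned. Subtract background, calculate (F − F₀)/F₀ against baseline, and compare each treatment with its matching vehicle or blocker-only control. If the pattern holds, report a store-dependent rise that is insensitive to MK-801 over your concentration range. That claim needs no additional masks or tracer assay.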